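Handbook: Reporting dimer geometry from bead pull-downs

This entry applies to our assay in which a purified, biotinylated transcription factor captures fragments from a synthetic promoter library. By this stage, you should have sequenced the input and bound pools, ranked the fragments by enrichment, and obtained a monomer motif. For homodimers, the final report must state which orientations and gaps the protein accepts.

1. Treat tight arrangements lacking consensus pairs as undecided. At gaps near 0–1 bp, one half can become unrecognizable, hiding even the dominant site.
2. Learn whole-site matrices from long-insert SELEX with full-length protein, leaving both halves unconstrained so that new preferences can emerge.
3. Scan bound and shuffled fragments, change the unusual half's informative bases in the matrix, and rescan. Require enrichment followed by a steep drop, because the ordinary half alone can produce hits.
4. Repeat for every protein, because well-validated examples are scarce and relatives differ.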